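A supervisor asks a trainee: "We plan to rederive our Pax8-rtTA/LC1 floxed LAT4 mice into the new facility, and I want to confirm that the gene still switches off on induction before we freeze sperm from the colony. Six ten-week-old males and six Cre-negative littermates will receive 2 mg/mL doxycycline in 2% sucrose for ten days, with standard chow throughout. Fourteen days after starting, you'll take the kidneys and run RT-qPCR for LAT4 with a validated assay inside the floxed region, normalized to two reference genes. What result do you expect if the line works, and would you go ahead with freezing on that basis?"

For whole-kidney RNA to report the switch, we need doxycycline to reach the tubules, Cre to act in the cells that make most of the LAT4, and the old message to disappear. Ten days at 2 mg/mL in sucrose is a usual regimen for this system, and day fourteen allows ample time for ordinary mRNA turnover. Because our assay lies inside the floxed region, a stable shortened transcript cannot masquerade as intact message.

The match between cell types deserves the hardest look. If much of the kidney's LAT4 came from glomeruli, vessels or immune cells, we could delete it perfectly in the tubules, see only a modest fall and reject a good line. However, Pax8-rtTA acts broadly along the tubule, and as I recall its distribution, renal LAT4 lies mainly in the proximal tubule, thick ascending limb and distal convoluted tubule. Those cells also supply most of the kidney's RNA. We should therefore expect a large fall, at a rough estimate 80% or more, with a remainder from untargeted cells and incomplete recombination. Six mice per group will readily resolve that.

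Could we see such a fall for the wrong reason? Both groups receive doxycycline, sucrose and the same chow, so those cannot explain it, and two reference genes protect the normalization. An inherited deleted allele would account for only about a halving. Some recombination can occur without doxycycline, and this comparison does not measure it, but to mimic induction it would have to extend through most of the nephron, far beyond the limited leak expected of this established system. Finally, deletion in kidney cells is somatic and does not alter the allele carried by sperm.

If we see that large, consistent reduction, the risk of banking a nonfunctional line is small, and we should go ahead with freezing from genotyped males as usual.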